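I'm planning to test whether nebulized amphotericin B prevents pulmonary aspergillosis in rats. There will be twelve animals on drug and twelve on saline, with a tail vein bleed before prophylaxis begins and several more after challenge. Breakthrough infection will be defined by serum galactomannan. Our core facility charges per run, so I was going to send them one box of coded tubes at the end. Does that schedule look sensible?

Sending everything in one coded box saves money and protects blinding, but it hides each rat's starting value until the animal is beyond replacing. In rabbits, galactomannan can be persistently high before any infection. A rat like that would be scored as a breakthrough however well the drug worked, and removing it later would shrink your group. The evidence is sparse even in rabbits, so let your first delivery show whether rats from your supplier are affected.

Pay for early runs. Test during acclimatization, using a preset cutoff of 0.5 that you check against your uninfected rats. Confirm positives on fresh blood and swap out the persistent ones before assigning prophylaxis. Get another result within a day before challenge. If positives turn up, assay the chow, bedding, fluids, and any antibiotics.

Expect to screen 24/(1 − p) rats, where p is the fraction rejected. Losing a quarter would mean about 32.

The post-challenge tubes can still travel in one box. Any rat that first becomes positive in those samples remains in your comparison.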